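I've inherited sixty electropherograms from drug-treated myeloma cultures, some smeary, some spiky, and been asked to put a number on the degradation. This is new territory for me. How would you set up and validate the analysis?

Use a fragment-to-intact area ratio, which captures both smears and spikes. Keep RIN as a secondary measure, since unusual peaks can mislead it.

Export the raw traces and script the analysis. Align each on its marker and 18S and 28S peaks, then set fixed windows from untreated controls. Divide the area below 18S plus that between the two peaks by the combined 18S and 28S area, excluding everything under about 200 nucleotides, where normal small RNAs run. Take the baseline from empty regions, because a valley-to-valley baseline subtracts real smear. If the intact peaks nearly vanish, report fragments as a percentage of total area instead, which stays stable.

Develop the rules on about fifteen varied traces with treatments hidden, then freeze them and run the rest. Flag saturated, faint or misaligned traces. Inspect the spiky ones too: isolated needle-thin spikes are usually bubbles or particles. Peaks recurring at the same size may reflect apoptotic cleavage, but chemotherapy typically gives a smear in clean cells, and mycoplasma can turn that into sharp peaks and may shift the score. Test any remaining material from those cultures by PCR, and repeat positives with clean cells. If you can't test, report those traces separately as possibly contaminated.

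To validate, check that replicates agree, scores match a colleague's blind ranking, and conclusions survive small window shifts. If you can get RNA, run intact and heat-degraded material mixed in known proportions and check that the score rises steadily. Finally, plot scores by cell stock, chip and extraction date, comparing treated samples with their own controls, since poor handling can look just like a drug effect.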